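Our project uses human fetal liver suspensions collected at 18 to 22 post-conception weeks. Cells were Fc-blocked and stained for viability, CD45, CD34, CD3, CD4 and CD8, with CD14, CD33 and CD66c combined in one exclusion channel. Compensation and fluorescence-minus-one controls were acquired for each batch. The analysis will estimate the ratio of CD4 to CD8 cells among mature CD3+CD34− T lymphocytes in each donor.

Most analysts would begin by removing events in the pooled myeloid channel and gating on CD3, and that is appropriate here. Such exclusion becomes hazardous when the target is fetal liver CD34+ cells, which express CD66c and CD33 so widely that stem cells may be discarded. Our endpoint concerns only mature CD34-negative T cells. Losing progenitors changes neither its numerator nor its denominator, so the pooled channel will be retained.

We will check compensation, select live CD45+ singlets with lymphocyte scatter, and exclude events positive for CD34 or the myeloid pool. Thresholds will follow the batch's fluorescence-minus-one controls. Within the CD3+ gate, we will divide the CD4+CD8− count by the CD8+CD4− count. Double-positive and double-negative cells will be tabulated separately.

Each donor's ratio will be presented with both underlying counts, and any ratio based on fewer than 100 events in either gate will be marked as imprecise. We will summarize the donors by median and range. No additional stem cell staining is needed.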